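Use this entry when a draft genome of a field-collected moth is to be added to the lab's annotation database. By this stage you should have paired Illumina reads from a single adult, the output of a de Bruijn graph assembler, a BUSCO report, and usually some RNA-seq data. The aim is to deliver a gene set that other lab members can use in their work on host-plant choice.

Annotating straight away may count pieces of alleles as extra genes. At roughly 1% heterozygosity or higher, a badly fragmented draft can carry around 50% surplus length and still be incomplete. That figure has narrow support, so measure your own.

1. Derive haploid size and heterozygosity from raw k-mers, because these estimates are independent of the assembly.
2. Assemble at several settings, including consecutive values, because failure can be sudden.
3. Total each draft at 200 bp and 1 kb minimum lengths. A steep fall is a warning, since the surplus sits mostly in short pieces. Removing them repairs nothing.
4. Above all, realign the reads, remove duplicates, call variants, and divide SNPs by sequence length. Compare depth with aligned bases divided by haploid size. An overlong draft that is low on both measures is expanded, because separated alleles share out the reads and look homozygous. Local excesses of both suggest collapse.
5. Do not rely on low BUSCO duplication, because broken copies may score as fragmented or missing.
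6. Annotate the contiguous draft closest to step 1. Count predictions without transcript or protein support, since shattering multiplies them.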